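A glycobiologist would naturally assume that cells which stop binding antithrombin have lost the sugar modification it detects, 3-O-sulfate. But antithrombin responds to that sulfate only in particular surroundings. After one sulfating enzyme is knocked out, the staining can vanish with most of the modification still in place.

A plankton counter would just as naturally trust orange fluorescence to reveal the symbiont Richelia. Inside one diatom species it sometimes shines an unexplained red and is missed, even while orange symbionts show up in other hosts on the same filter. In both fields, detecting one kind gives false confidence about all kinds.

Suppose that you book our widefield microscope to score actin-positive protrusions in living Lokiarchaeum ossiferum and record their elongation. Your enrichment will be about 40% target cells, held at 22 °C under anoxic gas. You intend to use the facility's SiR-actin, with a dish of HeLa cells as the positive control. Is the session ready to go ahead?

We would point out that your control and your specimen contain very different versions of the target. Bright HeLa cells are like the orange symbionts: they show that the optics work, but cannot validate a zero next door. SiR-actin, like antithrombin, may report only part of a family, and you would then score actin-containing protrusions as negative.

For this organism the weak staining is known. It affects FastAct_X too, whatever its advantages in eukaryotes. Poor binding to the divergent actin is the probable cause, although uptake remains a possibility.

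Before your session, obtain original SPY650-FastAct, which labels cell bodies and active protrusions. Add it to the culture at 1:1,000, seal it anaerobically in an uncoated glass chamber, and allow at least three hours. Bring an unstained chamber from the same culture as well. Limited measurements suggest that the dye halves elongation speed, so score actin in the stained chamber and record native rates from the unstained one by phase contrast.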